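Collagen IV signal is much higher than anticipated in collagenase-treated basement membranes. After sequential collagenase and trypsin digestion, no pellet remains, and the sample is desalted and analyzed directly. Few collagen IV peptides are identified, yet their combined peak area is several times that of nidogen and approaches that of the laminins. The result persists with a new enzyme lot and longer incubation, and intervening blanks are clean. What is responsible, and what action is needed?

The signal is almost certainly real. Collagen IV can remain a leading component by peak area when the whole collagenase and trypsin digest is analyzed, most likely because of its NC1 domains. Collagenase destroys the triple helix but spares NC1, which stays in your sample and can yield a few intense tryptic peptides. Because collagen IV is so abundant, an area several times that of nidogen and approaching that of the laminins is reasonable, and more collagenase should not lower it.

The preparation needs no change.

1. Map the peptides, which should cluster in roughly the last 230 residues of each chain. If they are mostly helical instead, check the collagenase buffer for missing calcium or added EDTA.
2. As a rough check, look for an α1:α2 area ratio near 2:1, matching the trimer.
3. If the mapping confirms NC1, quantify with the same chain-specific NC1 peptides across samples, and report the result as NC1-derived.
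4. Use labeled standards if you need molar ratios to nidogen or laminin, since summed areas depend on peptide number and response.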